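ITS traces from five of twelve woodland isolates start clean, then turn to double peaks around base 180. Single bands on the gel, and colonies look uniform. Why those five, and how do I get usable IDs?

Those five most likely carry two ITS variants that differ by a small insertion or deletion near base 180. The copies read together up to that point, then fall out of step, and a gel can't resolve so small a difference. This is common in dikaryotic basidiomycetes, whose two nuclei can carry different versions. The other seven probably have copies of equal length.

Sequence the same products from the other end, with ITS4 if you used ITS1 or ITS1F. With one indel, the reverse read will be clean until it reaches the same site, and you can join the two clean portions for a nearly complete sequence. Meanwhile, search the clean first stretch against UNITE or GenBank. It often gives the genus, and will show whether the five are the same taxon, which would explain the shared breakpoint.

If several indels leave an unreadable gap, separate the traces with Indelligent or Tracy, or clone the product and sequence four to eight colonies. If the trouble starts just after a long run of one base, suspect polymerase slippage. The reverse read helps there too, as can a high-fidelity enzyme.

Mixed cultures are less likely, since unrelated fungi usually give double peaks much earlier. I'd only reisolate from hyphal tips if the reads point to different taxa.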